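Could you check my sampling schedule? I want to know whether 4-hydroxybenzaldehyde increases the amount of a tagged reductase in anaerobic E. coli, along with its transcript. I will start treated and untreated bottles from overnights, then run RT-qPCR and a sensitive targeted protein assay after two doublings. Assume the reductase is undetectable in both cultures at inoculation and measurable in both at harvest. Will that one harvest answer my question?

Keep your single harvest and compare the conditions directly. Early protein ratios can mislead when cells arrive already stocked with the protein, since most proteins disappear by dilution and a quarter of the biomass is still inherited after two doublings. Your reductase starts out undetectable in both cultures, so what you measure was made during the experiment. Normalize it to total protein, divide treated by untreated, and set that beside the transcript ratio with uncertainty from biological replicates. Report the result as the compound's effect on reductase accumulation over two doublings.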